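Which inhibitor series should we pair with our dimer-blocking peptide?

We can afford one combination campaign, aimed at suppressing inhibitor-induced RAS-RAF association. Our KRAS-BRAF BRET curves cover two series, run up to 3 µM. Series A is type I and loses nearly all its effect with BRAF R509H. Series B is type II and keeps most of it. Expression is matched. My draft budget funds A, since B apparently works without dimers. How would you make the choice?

Best answer: Most people would first rank the compounds by how much signal R509H removes. Unfortunately, that can amount to ranking them by how poorly they bind R509H. Expect this mutation to weaken type I binding by something like fivefold while leaving type II binding about normal. Type II compounds can also still dimerize it. Your pattern could therefore appear even if both series need dimers equally.

I would hold the budget until you have done the following.

1. Above all, measure each candidate's affinity for purified wild-type and R509H kinase domains. TR-FRET displacement of an ATP-site tracer works. Find the tracer Kd separately for each protein, then use Ki = IC50 / (1 + [tracer]/Kd). If an IC50 approaches the protein concentration, use less protein, since depletion can hide a difference.

2. Run kinase-domain dimerization BRET on both versions in cells, covering your KRAS assay doses.

3. Go beyond 3 µM in both cellular assays wherever binding is weaker, as solubility allows. Tabulate mutant-to-wild-type ratios for Ki, dimerization EC50 and association EC50, along with unnormalized amplitudes.

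4. Classify each compound. A lost signal with weaker binding is confounded, and a retained signal with surviving dimers is inconclusive. With binding intact and dimers gone, loss supports dependence and retention supports independence. A cellular shift far beyond the binding shift is only a hint until cellular occupancy is shown to be comparable.

5. See whether dimer-enhancing E586K raises association without drug, and whether dimerization and association potencies correlate across compounds. Both can support a contribution, though neither proves necessity.

Please don't just divide by five. That rough figure rests on few compounds and an engineered, isolated domain, which is why you need step 1.

If neither series passes the controls, the mutant cannot choose for you. Record the requirement as unresolved and pilot the peptide with both.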